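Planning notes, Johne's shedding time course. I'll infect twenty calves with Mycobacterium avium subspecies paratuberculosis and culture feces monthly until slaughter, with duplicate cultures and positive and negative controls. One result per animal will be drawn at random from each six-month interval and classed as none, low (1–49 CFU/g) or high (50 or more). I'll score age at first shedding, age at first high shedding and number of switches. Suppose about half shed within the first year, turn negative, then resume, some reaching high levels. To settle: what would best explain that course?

Let's start with what our scoring assumes. These categories suit naturally infected cows, which usually acquire small, scattered doses and shed detectably only years later. Our calves will probably get a large dose at a very susceptible age. Could that shape the course? It would need to establish enough intestinal infection to cross the culture threshold within months, which is just what challenge doses tend to do. Half shedding in year one fits that well, and culture controls cannot correct for it.

Could we just be seeing inoculum passing through? That lasts days, so it cannot explain positives months later. Could drawing one result in six create switches? Near the detection limit it could, but our full monthly records will distinguish flicker from a sustained negative stretch.

So our best explanation is a course shaped by the experimental challenge. A heavy initial infection produces early shedding, developing cellular immunity pushes it below detection, and persisting organisms later expand, sometimes to high levels. The negative phase is not clearance. We should report the ages and switch counts as properties of this model, and compare them with naturally exposed calves sampled on the same schedule before applying them to farms.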